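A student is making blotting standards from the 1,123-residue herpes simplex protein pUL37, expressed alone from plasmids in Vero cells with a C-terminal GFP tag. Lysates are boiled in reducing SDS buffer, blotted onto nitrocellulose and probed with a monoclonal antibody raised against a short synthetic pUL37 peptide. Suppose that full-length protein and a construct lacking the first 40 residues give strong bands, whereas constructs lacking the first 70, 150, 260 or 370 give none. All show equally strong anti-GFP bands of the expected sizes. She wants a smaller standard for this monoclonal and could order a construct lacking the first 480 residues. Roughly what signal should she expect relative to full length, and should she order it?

Start with what this antibody is likely to recognise. A monoclonal raised against a short peptide usually binds a handful of neighbouring residues. Binding survives removal of the first 40 residues and disappears on removal of 70, so the simplest reading is that something essential to its site lies between residues 41 and 70. A construct beginning at residue 481 lacks that stretch too.

Before trusting this, we should check whether the blank lanes could just be missing protein. Truncated proteins can be unstable, and large ones can transfer badly. Here, however, every construct gives an equally strong GFP band of the expected size. They were made, stayed intact and reached the membrane.

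We have also assumed that no signal means the site is gone. Could it lie much further along and merely be hidden, so that a bigger deletion uncovers it again? That can happen in folded proteins, but these samples were boiled in SDS with reducing agent. Any masking would have to survive that treatment, or re-form on the membrane, in four different truncations while sparing the two longest proteins. A chemical modification could survive boiling, but it would need to cover nearly every molecule in just those four constructs, and then vanish with a further deletion. Nothing observed suggests either explanation, whereas a missing site accounts for every lane.

The useful way to shrink the protein is therefore from the other end. Keeping some sequence on both sides of residues 41 to 70 allows for a site that straddles the boundary, and keeping GFP lets her compare amounts as before.

She should expect essentially no signal from the construct lacking 480 residues, and should not order it. I am very confident of that. She should order residues 1 to 100 with the same C-terminal GFP, which should give a well-recognised standard of about 38 kDa.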